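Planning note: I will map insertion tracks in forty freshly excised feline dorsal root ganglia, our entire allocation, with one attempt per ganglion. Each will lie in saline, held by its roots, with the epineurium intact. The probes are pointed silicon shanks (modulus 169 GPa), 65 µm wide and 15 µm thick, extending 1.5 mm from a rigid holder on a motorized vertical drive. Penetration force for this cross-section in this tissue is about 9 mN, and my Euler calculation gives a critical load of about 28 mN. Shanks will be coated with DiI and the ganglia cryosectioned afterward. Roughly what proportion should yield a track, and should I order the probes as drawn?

We start by finding what the 28 mN assumes. Bending about the thin axis gives a second moment of 65 × 15³/12, or about 18,300 µm⁴. With 169 GPa and 1.5 mm, we get 13.6 mN for two pinned ends, 28 mN for a clamped base and pinned tip, and 3.4 mN for a clamped base and a tip free to move sideways. Our apparent threefold margin therefore depends on the tip staying put.

Will it? A sharp point can lodge in the epineurium, which would help on a well-supported target. Here it lodges in a rounded body lying in saline and tethered by flexible roots, so the ganglion can roll or shift and take the tip with it. To reach 9 mN, we need lateral stiffness on the order of load divided by length, roughly 5 to 6 mN per millimeter. Taut roots and friction against the dish might supply that, but roots resist rolling poorly, and the point may also skate before it catches. We cannot count on a pinned tip, and the free-tip limit is well under half the penetration force.

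The rigid holder and motorized drive secure only the base. DiI cannot mark a track without entry, and one attempt per ganglion leaves no recovery. Because all forty share this geometry, failures would be systematic.

We can remove the dependence on tip restraint by changing the shank. Halving its length gives 13.6 mN with a free tip but sacrifices depth. Doubling its thickness to 30 µm gives about 27 mN, which still clears the penetration force even if that doubles.

We cannot calculate an exact yield without knowing the lateral restraint, but as drawn we should expect few tracks, possibly none, with a serious risk of wasting the allocation through buckling. We should order 30 µm shanks instead and confirm entry on similarly tethered, sheathed spare tissue before using the ganglia.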